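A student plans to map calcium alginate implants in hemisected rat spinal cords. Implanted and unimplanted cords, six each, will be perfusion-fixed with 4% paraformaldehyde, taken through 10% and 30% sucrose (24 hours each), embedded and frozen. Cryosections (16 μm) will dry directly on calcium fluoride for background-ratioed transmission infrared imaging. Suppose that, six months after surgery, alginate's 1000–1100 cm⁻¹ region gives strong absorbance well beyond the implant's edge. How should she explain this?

She should attribute the widespread absorbance mainly to residual sucrose. It is not evidence that alginate has spread into the cord.

The tissue was soaked in 30% sucrose, and the sections were never washed, so the sugar stays behind as they dry. That is roughly 300 mg per mL of tissue fluid, comparable to the tissue's own dry mass and far more than any plausible amount of dispersed alginate. Both carbohydrates have strong C–O stretching bands at 1000–1100 cm⁻¹. Ratioing against the background corrects for the window and atmosphere, but removes nothing in the section. Simply subtracting a control spectrum would also be unreliable, because cavities, scar and intact tissue retain different amounts of sugar.

The unimplanted cords should show the same strong bands, and a dried sucrose spectrum would confirm the assignment. To map the implant, she should rinse sections in dilute calcium chloride to preserve the gel, then briefly in water, or use tissue frozen without sucrose. Once the control sections are clear of sucrose, she can identify alginate by comparison with a reference spectrum, including its carboxylate bands near 1600 and 1420 cm⁻¹.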